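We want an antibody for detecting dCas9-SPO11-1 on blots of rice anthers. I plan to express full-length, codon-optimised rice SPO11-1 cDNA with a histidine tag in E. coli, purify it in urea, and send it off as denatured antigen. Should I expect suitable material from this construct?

Inclusion bodies needn't trouble you, since you're purifying in urea. Dropping a gene's introns can matter when its function depends on how the host processes the RNA. That may be why a SPO11-1 cDNA fusion can fail to rescue sterile rice mutants. Labs differ on this, so the fusion going into plants should be genomic and checked by null rescue, with mixed parental pollen exposing false recombinants in any later crossover assay.

Your antigen, however, will be made in E. coli, which has no spliceosome. An intron-free sequence is exactly what it needs, and the product requires no meiotic activity. Provided it expresses, expect suitable antigen. Use the cDNA, purify the protein as planned, and send it off.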